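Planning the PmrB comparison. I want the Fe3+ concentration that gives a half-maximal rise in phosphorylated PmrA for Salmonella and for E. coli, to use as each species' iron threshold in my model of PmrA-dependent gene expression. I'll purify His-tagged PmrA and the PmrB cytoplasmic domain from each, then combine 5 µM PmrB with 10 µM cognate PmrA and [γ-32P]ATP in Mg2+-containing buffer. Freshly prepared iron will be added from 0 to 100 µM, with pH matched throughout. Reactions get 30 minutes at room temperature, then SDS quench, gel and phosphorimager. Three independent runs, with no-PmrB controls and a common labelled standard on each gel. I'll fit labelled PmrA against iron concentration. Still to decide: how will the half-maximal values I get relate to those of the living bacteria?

Let's draw where the iron acts. In a living cell, Fe3+ binds acidic motifs in PmrB's periplasmic region, and the signal crosses the membrane to shift the balance between kinase and phosphatase activity. Our cytoplasmic fragment retains the catalytic machinery but has lost that binding site entirely.

What else can iron do in our tube? It can bind ATP, associate with His tags, precipitate as hydroxide and promote protein aggregation or oxidation. At up to 100 µM iron against 15 µM protein, these effects could be appreciable. Matching pH won't prevent them, and neither the no-PmrB control nor the gel standard would distinguish them from sensing. We could even get a reproducible curve with a meaningless midpoint.

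So we should expect iron-independent labelling, perhaps declining at high iron, and any fitted half-maximal values will not represent the bacteria's thresholds. We should instead titrate iron on intact cells of each species, with matched medium and pH and enough Mg2+ to suppress PhoP/PmrD input. We can measure phosphorylated PmrA by Phos-tag immunoblot, alongside a PmrA-dependent reporter, using a pmrB deletion or iron-binding mutant as the control. Those midpoints belong in the model, for that medium, while the fragments remain useful for comparing catalytic rates.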